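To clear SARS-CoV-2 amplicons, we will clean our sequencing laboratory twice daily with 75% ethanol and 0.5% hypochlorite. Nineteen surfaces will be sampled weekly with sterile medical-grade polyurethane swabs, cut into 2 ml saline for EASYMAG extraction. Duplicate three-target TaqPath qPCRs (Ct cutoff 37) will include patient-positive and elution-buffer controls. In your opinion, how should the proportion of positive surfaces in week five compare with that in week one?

If your weekly results were to mislead despite good controls, the fault would probably lie before extraction, since neither a patient positive nor elution buffer experiences the swabbing.

One possibility is that the swabs arrive carrying viral sequence or pick it up when cut. Sterile does not mean free of nucleic acid, but there is little reason for packaged medical swabs to contain SARS-CoV-2 targets. Transfer from gloves or scissors is more credible in a laboratory containing amplicons. To hide a real improvement, however, it would have to affect a substantial share of samples through week five, while the surrounding contamination was being removed. An occasional stray positive is much more likely. A swab opened and cut alongside the others each week would check this.

The opposite error would be residual hypochlorite on the swab destroying template or inhibiting PCR, making dirty surfaces look clean. The small amount collected from a dry surface is diluted into 2 ml, and silica extraction removes soluble inhibitors, so widespread false negatives are unlikely. Sample dry surfaces at a consistent time, ideally just before cleaning.

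The cleaning chemistry itself is sound. Ethanol does little to destroy DNA, but fresh 0.5% hypochlorite, given adequate wet contact, damages it enough to prevent amplification. Continued library preparation could reseed some sites, but it would need to replace the material removed twice daily across much of the room to prevent an overall decline.

I would therefore expect a clearly lower proportion of positive surfaces in week five than in week one, probably with only a few or none remaining. Any persistent positives should generally have higher Ct values and cluster on frequently handled or awkward items, such as pipettes, freezer handles and centrifuges. Apply the bleach and ethanol separately, with a water wipe between them.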